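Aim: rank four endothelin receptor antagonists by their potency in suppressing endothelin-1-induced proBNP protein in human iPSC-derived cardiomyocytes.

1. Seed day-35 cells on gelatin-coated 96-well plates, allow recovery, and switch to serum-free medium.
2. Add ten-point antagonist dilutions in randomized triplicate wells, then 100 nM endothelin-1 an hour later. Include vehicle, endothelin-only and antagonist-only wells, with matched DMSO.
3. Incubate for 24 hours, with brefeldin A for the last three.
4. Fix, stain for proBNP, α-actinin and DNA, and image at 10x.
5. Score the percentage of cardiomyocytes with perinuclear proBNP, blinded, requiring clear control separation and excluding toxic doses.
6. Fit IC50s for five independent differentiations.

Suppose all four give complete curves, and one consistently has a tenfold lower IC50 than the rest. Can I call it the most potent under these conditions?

The proBNP you score is whatever the cells have made and not yet secreted, cleaved or degraded, so the first question is whether a well could look negative simply because the peptide has left. Brefeldin A largely closes that route by blocking export for the final three hours. Earlier secretion is lost, but every well has the same accumulation window, so the stain reflects production late in the treatment. Brefeldin also redistributes Golgi contents into the endoplasmic reticulum, which could blur the perinuclear pattern, but your required control separation shows whether it remains scorable.

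Signal could also disappear because cells die or detach. Excluding toxic doses and including antagonist-only wells make that an unlikely explanation, while α-actinin keeps other cell types out of the denominator. Scoring cells as positive or negative discards intensity information and can shift a curve's midpoint. However, the same criterion applies to all four compounds, and it is unlikely to manufacture a tenfold gap between complete curves across five differentiations.

The antagonists themselves may bind plastic or any albumin in the medium, or decay during the incubation. Removing serum reduces protein binding, and the remaining losses are part of how potent each added compound is in this system. Similarly, 100 nM endothelin-1 is probably well above saturation and dissociates slowly, so the IC50s may sit far above the binding constants, and preincubation may favor antagonists with long residence times. Those effects would matter if you were ranking receptor affinity or predicting clinical doses. Here, every compound faces the same challenge, and complete curves show that the agonist has not pushed inhibition out of range.

I would go ahead as planned. With a consistent tenfold difference, the risk that the assay has picked the wrong leader is low, and I am confident you can call that compound the most potent of the four at suppressing endothelin-1-induced proBNP under these conditions.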